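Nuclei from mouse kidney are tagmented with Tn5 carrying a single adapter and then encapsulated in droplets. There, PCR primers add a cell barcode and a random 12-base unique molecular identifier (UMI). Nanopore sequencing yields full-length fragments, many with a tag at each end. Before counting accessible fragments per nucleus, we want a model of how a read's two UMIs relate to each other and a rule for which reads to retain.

Independent priming would give matches with probability 4^(−12). But follow a strand tagged once. Its 5′ end holds a barcode, UMI and adapter, while its untagged 3′ end holds that adapter's complement. These can pair, letting polymerase extend across the strand's own tag without duplicating the insert. Different UMIs require a second primer instead.

This mechanism is inferred from read structure, but expect matches to dominate, at roughly 80% of dual-barcode reads. Measure your own share, since conditions may shift it.

Two copies agree exactly with probability about (1−e)^(2L), for error rate e and length L. At 2% error, that is only 62% here. The procedure follows:

1. Reverse-complement one tag and reconcile the cell barcodes, setting aside irreconcilable pairs.
2. Plot UMI edit distances, expecting peaks at zero and near 7–8.
3. Choose a cutoff between them that few pairs pass after shuffling UMIs within cells.
4. Retain matched, unmatched and single-barcode reads, letting only matched UMIs correct each other.
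5. Deduplicate by cell and insertion coordinates, because repeated priming can give one fragment several UMIs.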